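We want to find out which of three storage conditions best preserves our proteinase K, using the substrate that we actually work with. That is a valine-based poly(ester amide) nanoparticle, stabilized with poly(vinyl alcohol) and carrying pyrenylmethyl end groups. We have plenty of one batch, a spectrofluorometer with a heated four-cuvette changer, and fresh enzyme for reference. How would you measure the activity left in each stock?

The label gives you a convenient signal, but it responds to the polarity around it and doesn't count broken bonds. With any such stand-in, more reaction need not mean more signal, because the probe's surroundings can change one way as a material loosens and another way as the products rearrange. If you compared pyrene's I_III/I_I ratio after a fixed incubation, a weakened stock just reaching its maximum could outscore fresh enzyme that had passed it. You would then adopt the worse storage condition.

The direction is something you have to know about these particles. Intact, they read about 0.61, nearly the value in water, perhaps because the labels lie at the surface or in hydrated polymer. Digestion lifts this to 0.67–0.69. The maximum can come while particles remain, and be followed by a decline to around 0.65.

Use the clock as your measure. Put 6.5 µg/mL particles in water at 37 °C, excite at 339 nm, and record I(387 nm)/I(376 nm) before adding each stock to a nominal 167 µg/mL. Check that the addition causes no instant shift, and run an enzyme-free control. Follow the rise every few minutes until it has clearly turned, which should take an hour or so with fresh enzyme. The stored stock that peaks soonest has kept the most activity.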